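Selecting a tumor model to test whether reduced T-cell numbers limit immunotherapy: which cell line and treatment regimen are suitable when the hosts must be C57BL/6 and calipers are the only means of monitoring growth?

I would use subcutaneous MC38 with anti-PD-1, started once tumors are established. It is syngeneic, easy to measure and partly responsive, leaving room to detect a loss of benefit.

Inject 5 × 10⁵ cells in 100 µL PBS into the shaved flank. Pilot starting sizes from 80 to 200 mm³ in intact and depleted mice, because just-palpable tumors may respond even with few T cells, and responses of larger ones vary between labs. Randomize at a size giving roughly 50% inhibition in intact mice, and give 200 µg RMP1-14 or rat IgG2a isotype intraperitoneally every three days for three or four doses. Measure three times weekly, calculating volume as length × width²/2.

If no size separates the hosts, chemoradiotherapy may, probably by releasing antigen. Pilot 12 Gy locally to 100 to 150 mm³ thigh tumors plus 4 mg/kg intraperitoneal cisplatin in all arms, two days before antibody.

Include antibody and isotype arms at each T-cell level, starting with 10 to 12 mice per arm, and test the interaction between depletion and treatment. Titrate anti-CD4 and anti-CD8 to give graded reductions, with full CD8 depletion as a control for loss of response. Confirm absolute counts during treatment, since survivors expand, and remember that CD4 depletion also removes Tregs.

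YUMMER1.7 is a good responsive second line, preferably in males. B16-OVA with graded OT-I transfers is better if you want direct control over tumor-specific cell numbers. Parental B16-F10 and LLC respond too poorly to anti-PD-1 alone to reveal a loss.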